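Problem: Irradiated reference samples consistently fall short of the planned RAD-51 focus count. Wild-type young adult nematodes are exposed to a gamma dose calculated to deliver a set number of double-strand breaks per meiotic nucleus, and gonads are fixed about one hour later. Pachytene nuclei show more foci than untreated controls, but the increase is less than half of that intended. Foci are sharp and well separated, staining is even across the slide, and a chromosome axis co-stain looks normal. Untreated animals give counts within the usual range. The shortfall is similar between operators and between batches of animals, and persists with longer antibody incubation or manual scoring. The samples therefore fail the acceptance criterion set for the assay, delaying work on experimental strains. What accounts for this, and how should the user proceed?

Most likely the target is wrong, because standard break yields can overpredict induced foci about threefold. Fewer breaks may form than assumed, or some may be repaired quickly or without RAD-51. The clean staining and normal controls argue against a detection fault.

- Check dosimetry at the sample position first, since source decay or shielding also causes a consistent shortfall.
- Run 0, 5, 10, 20 and 40 Gy, subtract untreated counts, and choose a dose in the linear range. Expect roughly 0.7 extra foci per mid-pachytene nucleus per Gy at 10 to 30 Gy, but yields vary between labs, so trust your own curve. If position matters, prefer 30 Gy or less, since high doses can erase the normal arm bias.
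- Fix at 0.5, 1, 2 and 4 hours. If counts peak later, move the fixation time. A spo-11 mutant removes the endogenous background if needed.

If the dose checks out, reset the acceptance range from three independent wild-type runs and proceed, including wild type in every batch.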